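How can a test that usually works produce a list that is mostly wrong? In malaria parasites, failure to knock out a gene is often read as proof that it is needed. But some dispensable genes resist the technique too. Where nearly all genes are dispensable, those few failures can outnumber the essential genes. Any search for a minority faces this arithmetic.

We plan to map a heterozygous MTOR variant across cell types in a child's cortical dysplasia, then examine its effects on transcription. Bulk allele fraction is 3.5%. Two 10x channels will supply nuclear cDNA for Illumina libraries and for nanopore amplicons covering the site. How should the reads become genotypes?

The 93% of nuclei lacking the variant are our dispensable genes, and a spurious mutant molecule is our failed knockout. Such molecules may arise from chimeras or tag errors, though this is untested. Accepting them would lengthen the list of affected cell types.

Even with matched barcodes and quality-weighted consensus, mutant calls can be implausibly common, so keep two call sets.

1. List the barcode and molecular identifier (UMI) pairs assigned to MTOR by Illumina.
2. Genotype permissively, matching barcodes alone, and strictly, matching listed pairs.
3. Compare each mutant fraction with the expected 3.5–7%.
4. Assign carrier types from strict calls, leaving sparsely genotyped types unresolved.
5. Restrict permissive calls to expression comparisons inside carrier types.
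6. Because labs disagree about microglia, check any strict positives by single-nucleus DNA genotyping before filtering.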